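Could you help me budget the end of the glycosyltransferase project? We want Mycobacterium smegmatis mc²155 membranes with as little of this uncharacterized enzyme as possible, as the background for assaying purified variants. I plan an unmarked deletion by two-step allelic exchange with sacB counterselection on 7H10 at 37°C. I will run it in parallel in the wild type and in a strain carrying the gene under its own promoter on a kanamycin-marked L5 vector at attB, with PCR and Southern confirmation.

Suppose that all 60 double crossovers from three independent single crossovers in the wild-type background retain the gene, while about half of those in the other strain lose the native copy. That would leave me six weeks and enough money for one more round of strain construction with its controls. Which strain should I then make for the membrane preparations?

Sixty wild-type outcomes from three independent single crossovers, against about half deletions with a second copy present, cannot reasonably be chance. The complemented arm also shows that the flanks recombine properly, and it makes polarity an unlikely explanation. You would have good evidence that cells need the gene to form colonies on those plates.

However, every new deletion mutant would have had to grow at 37°C on concentrated sucrose and the malachite green in 7H10. Losing a glycosyltransferase could weaken the envelope, admitting more dye or making heat and osmotic stress lethal. A null might therefore live under gentler conditions, and it would give you the best possible background. I would not stake the only remaining round on that, though.

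Depletion is more likely to give you a strain, but repression only stops new synthesis. Existing enzyme stays in the membrane until it is degraded or diluted by growth, and you then collect that very fraction. Five doublings would leave about 3% of a stable protein, plus whatever the promoter leaks. A degradation tag might help, but only if it faces the cytoplasm, and you do not know the topology.

Fortunately, one round can cover both possibilities. Your complemented deletion strain carries its only copy at attB, where an incoming L5 vector with another marker can replace it without sucrose. The natural control for that exchange is an empty vector, and any true replacement by that vector is a null.

I would make the depletion strain by switching in a hygromycin-marked, tetracycline-repressible copy, with the empty vector alongside. Plate both transformations on medium without malachite green at 30°C as well as 37°C, allowing time for slow colonies. Because the old vector can persist beside the new one or move elsewhere, check candidates for kanamycin sensitivity and by PCR, requiring any null to lack the coding sequence entirely. I expect this to take three to four weeks. If the control yields a workable null, use it for the membranes. Otherwise, harvest the depletion strain as repression begins to slow its growth.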